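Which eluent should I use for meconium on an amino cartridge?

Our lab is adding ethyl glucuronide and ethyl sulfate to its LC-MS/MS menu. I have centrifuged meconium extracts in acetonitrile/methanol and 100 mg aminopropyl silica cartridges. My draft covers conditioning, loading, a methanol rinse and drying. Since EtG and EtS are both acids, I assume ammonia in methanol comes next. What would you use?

Meconium extracts contain interferences that leave aminopropyl silica alongside both analytes in methanolic ammonia. Switch to 5:95 ammonium hydroxide (25%)/acetonitrile, which frees EtS while EtG and the interferences stay put. After that step, 1% formic acid in methanol removes the interferences without stripping EtG. Discard this wash, rinse with methanol, dry, and collect EtG with 3% formic acid in methanol. Use 1 mL each time and evaporate the two eluates separately. Support comes from one laboratory, so check your washes using spiked meconium, and weaken the acid wash if it contains EtG.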